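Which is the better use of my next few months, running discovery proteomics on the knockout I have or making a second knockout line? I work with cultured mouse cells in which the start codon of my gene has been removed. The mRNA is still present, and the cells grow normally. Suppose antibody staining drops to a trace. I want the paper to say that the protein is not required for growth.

Make the second line by deleting the entire coding region, and verify that it lacks the transcript. Another small edit near the start would leave the same doubt. A mouse gene whose mRNA survives can make a little protein without its start codon, though yours may or may not. Discovery proteomics can miss that amount, so an empty peptide list would not support your sentence.

One workable route is to cut at the start codon and just beyond the stop codon with two TALEN pairs, supplying a GFP knock-in construct with homology arms. Enrich using a co-transfected hygromycin-resistance reporter of nuclease activity, and screen about a hundred clones. Examine the locus, since an apparent deletion can be a rearrangement. Check the RNA by qRT-PCR and the protein in overexposed images of cells that would normally be brightest.

Stain parent, first mutant and null together with an antibody against a downstream epitope. Leave the trace unsubtracted, and call it background only if it matches the null. Repeat the growth assay in the null, and write "not required" only if those cells grow too.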